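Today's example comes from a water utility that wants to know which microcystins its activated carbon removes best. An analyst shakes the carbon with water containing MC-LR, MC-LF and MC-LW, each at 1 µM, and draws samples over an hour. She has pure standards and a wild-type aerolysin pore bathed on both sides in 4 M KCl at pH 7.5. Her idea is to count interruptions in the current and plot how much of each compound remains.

What should she do first? She should dilute, and by a lot. This pore is very good at catching microcystins and slow to release them. Give it too many and the events themselves change, developing two levels and often refusing to clear. An occupied pore counts nothing new, so her richest sample could look nearly empty.

She therefore aims for about 50 nM MC-LR or MC-LF and no more than 25 nM MC-LW, which can misbehave even at 50 nM. That means diluting the starting mixture at least fortyfold. These are working values with little evidence behind them for her mixture, so she also tries a further twofold dilution and checks that the rate halves.

Her second decision is voltage. The hydrophobic MC-LF and MC-LW stay too long at 100 mV, so she runs everything at 160 mV.

Now follow her at the bench. She filters each sample at 0.2 µm, dilutes it, brings it to 4 M KCl at pH 7.5 and loads the cis side. She looks at the trace before counting. Does she see steps or a current that stays down? Then she dilutes again and checks the voltage. Does she see tidy events every few seconds? Then she simply waits.

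She collects more than 500 events per congener, using three or more pores and accepting durations up to ten seconds. For each event, she subtracts blocked current from open current, divides by open current and multiplies by 100. Expect 40 to 60 percent. She fits Gaussians to these depths and exponentials to the durations. Durations overlap, so depth identifies the compound, and spiking with each standard in turn confirms it.

Finally, she fits an exponential to the gaps between events to obtain their frequency. She compares that with blanks and each congener's calibration under identical conditions, then multiplies by her dilution factor. Now she can draw her removal curves.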